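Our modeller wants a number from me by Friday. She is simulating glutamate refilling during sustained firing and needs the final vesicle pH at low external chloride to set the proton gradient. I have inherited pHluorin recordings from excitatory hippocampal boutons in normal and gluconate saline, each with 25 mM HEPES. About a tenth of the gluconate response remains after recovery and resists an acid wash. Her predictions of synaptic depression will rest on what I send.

That remainder converts to roughly pH 6.3, but sending it could build our saline recipe into her model as a property of chloride. With chloride replaced, the endpoint becomes sensitive to buffer enclosed in the vesicle, even though the control tolerates identical HEPES. Acid resistance tells me only that the signal is inside.

Before supplying an endpoint, I will cross three anions (chloride, gluconate and non-buffering methanesulfonate) with two HEPES concentrations (5 and 25 mM). I will normalise each rise from baseline to the end of stimulation and fit the recovery with an exponential plus a free constant.

She also needs a rate uncontaminated by endocytosis. I will get it by applying pH 5.25 MES saline immediately after stimulation and fitting the protected fluorescence, sampled near 5 Hz, with an unstimulated quench as reference.

If weaker buffering or methanesulfonate restores the endpoint but acidification stays slow, she should make the rate depend on chloride and leave final pH near 5.6. Her vesicles would then reach their full gradient late, which could change the predicted depression considerably. The evidence for this is slim, so any Friday number is provisional.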